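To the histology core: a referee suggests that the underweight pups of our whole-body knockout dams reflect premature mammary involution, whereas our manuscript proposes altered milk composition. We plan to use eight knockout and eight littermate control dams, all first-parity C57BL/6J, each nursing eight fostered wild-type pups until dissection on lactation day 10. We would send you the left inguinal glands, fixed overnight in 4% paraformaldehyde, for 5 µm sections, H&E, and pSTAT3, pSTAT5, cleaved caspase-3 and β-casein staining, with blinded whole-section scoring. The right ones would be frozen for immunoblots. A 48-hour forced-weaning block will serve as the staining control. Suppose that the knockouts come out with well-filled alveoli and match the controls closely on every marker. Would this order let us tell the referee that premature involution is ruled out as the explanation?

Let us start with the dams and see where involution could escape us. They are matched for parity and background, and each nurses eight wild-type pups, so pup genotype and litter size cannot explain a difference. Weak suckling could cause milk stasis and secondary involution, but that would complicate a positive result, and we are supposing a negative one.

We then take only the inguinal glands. To get from those to the whole dam, we must assume that the other four pairs behave the same way. What supports that? They share a genotype and circulating hormones, which makes it plausible, but they develop at different positions and need not depend equally on the missing gene. Nothing in our order tests the assumption, and the referee's explanation requires only that enough tissue somewhere has stopped supplying milk.

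We can argue no further than that possibility. It is a result from limited experimental work, which the design would never have predicted, that thoracic #3 glands can lose much of their alveolar tissue and switch on involution markers while the inguinal #4 glands of the same mutant dam stain normally. We do not know that our knockout does this, but our planned result would not exclude it.

We therefore cannot claim that involution is ruled out from this order. We should make #3 and #4 both primary samples in all sixteen dams, fixing one side and freezing the other, with the same blinded scoring and each position compared with its own control. At dissection we should photograph all five pairs and collect any others that look shrunken. This needs no extra animals, and if everything is normal we can tell the referee exactly which glands were examined and that none showed involution.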